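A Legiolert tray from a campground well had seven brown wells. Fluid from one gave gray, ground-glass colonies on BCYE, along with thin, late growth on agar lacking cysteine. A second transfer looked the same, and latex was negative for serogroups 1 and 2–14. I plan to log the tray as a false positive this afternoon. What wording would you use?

Write "presumptive L. pneumophila, identification pending." Certain environmental strains keep growing sparsely without cysteine after transfer and also fail to agglutinate. With typical colonies, those two results therefore cannot exclude the species.

Settle it by running mip qPCR on the well fluid or duplicate MALDI-MS on a colony, where at least one score must exceed 2.00. If either identifies L. pneumophila, report it as confirmed and mention the unusual reactions. If neither does, try the other six wells. The pattern alone proves nothing, so the entry stays presumptive if you cannot arrange testing.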